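Calling a marker specific means only that it passed the tests someone thought to run. In another tissue or condition, it may pick out cells that nobody examined.

Eye researchers meet this when measuring nerve regrowth from pieces of retina. Their neuronal stain, βIII-tubulin, also appears in some migrating support cells, which become more numerous after the blood supply is interrupted. The stained area then exaggerates regeneration.

Touch researchers have a genetic tag that marks sensory Merkel cells in mouse skin. In the mouth it can mark mostly other cells, which also respond to pressure. Both fields risk making sound measurements on misidentified cells.

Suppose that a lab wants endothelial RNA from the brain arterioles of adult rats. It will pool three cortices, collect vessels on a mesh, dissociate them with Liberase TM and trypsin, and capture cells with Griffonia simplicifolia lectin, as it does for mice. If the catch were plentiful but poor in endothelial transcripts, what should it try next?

Before adjusting washes or RNA extraction, notice that a single tag, trusted from another species, decides what enters the tube. If different cells bear that tag, cleaner capture simply purifies them better. The lectin stands where the retinal stain and the Merkel tag stood, and neighbouring wall cells could be supplying a supposedly endothelial expression profile.

Which neighbours cannot be deduced, but in this preparation the lectin can bind smooth muscle and skip CD31-positive endothelium. A positive fraction of around 55–60% is probably muscle. Nobody knows why, and findings vary among laboratories, so the next experiment is a check.

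Stain an aliquot with lectin-FITC and anti-CD31-PE, looking for two separate populations. Test the captured cells by quantitative RT-PCR against whole cortex, where enrichment of Acta2 and Myh11 would point to muscle. If that is the pattern, collect endothelium by sorting CD31-positive cells, with CD11b in a separate colour to exclude myeloid cells.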